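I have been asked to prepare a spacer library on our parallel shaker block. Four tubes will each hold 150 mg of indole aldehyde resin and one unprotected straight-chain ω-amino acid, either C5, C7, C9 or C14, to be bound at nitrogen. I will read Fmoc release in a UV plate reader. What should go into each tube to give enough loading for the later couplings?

The standard setup would be THF with trimethyl orthoformate, but these compounds hardly dissolve in THF. Even in acetic acid/methanol, which does work, orthoformate delivers only about a third of what molecular sieves deliver. Easy pipetting isn't worth that loss.

I therefore need tubes big enough for 5 g of 3 Å sieves apiece. Each also gets its resin, 5 mL of anhydrous methanol, and a clear solution of 2.43 mmol of amino acid in 7.5 mL of glacial acetic acid. I'll mount them horizontally and shake at 37 °C for 18 hours.

The sieves come out before reduction, so I'll decant and chase the remaining beads across with each tube's own liquid. Each suspension then receives 229 mg of NaBH3CN in 2.5 mL of anhydrous methanol and stirs for 18 hours at room temperature. That happens vented, in the hood, because of hydrogen and possible HCN. I'll rinse off all dust with methanol and collect the liquids as cyanide waste.

The benefit may vary among my chains, but all fall within the proven C4–C16 range. All four tubes get sieves.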